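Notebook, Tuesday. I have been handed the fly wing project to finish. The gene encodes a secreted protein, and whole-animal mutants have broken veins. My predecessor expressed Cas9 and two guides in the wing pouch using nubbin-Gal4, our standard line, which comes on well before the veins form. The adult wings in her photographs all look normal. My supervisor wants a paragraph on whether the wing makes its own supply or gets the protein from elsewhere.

First I must measure how much functional gene remains in pouch cells as veins are specified. I will sort them and sequence the target sites, counting in-frame edits as possibly functional. Early Cas9 expression can leave working copies, and those cells could supply the rest. I will also try an independent pouch driver, since even a later one might reveal broken veins. Reports on such misses are mixed, so I need to check our stocks. Until near-complete loss is shown, my paragraph says only that this genotype showed no vein defect, leaving a local requirement open.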